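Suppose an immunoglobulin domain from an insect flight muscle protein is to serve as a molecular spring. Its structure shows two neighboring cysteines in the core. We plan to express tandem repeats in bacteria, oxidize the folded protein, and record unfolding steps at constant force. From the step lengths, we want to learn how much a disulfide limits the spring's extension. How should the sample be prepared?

First compare three aliquots: untreated, 0.3% hydrogen peroxide, and that peroxide plus 1 mM CuCl₂, incubated overnight at one temperature and cleaned up identically.

The reasoning starts from the steps. A disulfide traps chain, shortening the step. Provided reduced domains also unfold, the oxidized fraction therefore equals shortened steps divided by all unfolding steps, excluding delayed rearrangements. In folded rabbit titin I65–I70, peroxide alone leaves that fraction low, while copper with warming raises it. Whether insect domains follow is unsettled, hence the comparison. Adopt copper if it helps and neither simpler preparation suffices.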